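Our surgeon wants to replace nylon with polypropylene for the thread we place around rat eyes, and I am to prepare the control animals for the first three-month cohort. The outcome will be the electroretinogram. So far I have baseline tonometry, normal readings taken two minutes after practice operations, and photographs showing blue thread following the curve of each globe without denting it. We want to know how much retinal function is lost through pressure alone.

I must get those control loops tied with obvious space between thread and conjunctiva, and confirm that the space survives the last throw. Anything resembling the current photographs should be redone.

With nylon, that neat, flat fit can produce lasting hypertension three to five weeks later, even once the eye has stopped growing. It admits forceps and gives a normal two-minute reading, so neither test reassures me. The loop seems to tighten, but the cause is unknown and the evidence is sparse. I cannot assume that polypropylene or another knot avoids it. If my controls suffer pressure damage, the electroretinogram difference will look too small.

To find a workable amount of slack, I will photograph some pilot loops, watch their pressures for five weeks at minimum, and use the stable ones as templates. Throughout the real cohort, both groups get weekly awake tonometry at the same hour. My rule, set today and checked against our baselines, is that a control needs at least 80% of its readings under 20 mmHg. I will plot every eye, disclose failures and keep extra rats, since slack does not always prevent the rise.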